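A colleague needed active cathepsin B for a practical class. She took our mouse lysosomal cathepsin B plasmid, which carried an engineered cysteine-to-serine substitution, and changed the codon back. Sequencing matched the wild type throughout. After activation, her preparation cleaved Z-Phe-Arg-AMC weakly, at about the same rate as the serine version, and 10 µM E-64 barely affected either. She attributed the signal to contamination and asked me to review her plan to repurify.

Most people would first check that E-64 abolishes cleavage, and here that is the right test. It can mislead when cysteine is restored to a naturally inactive paralog, whose other substitutions may leave it active but poorly inhibited. Her construct, however, encodes ordinary wild-type cathepsin B, which should be almost completely inhibited at this concentration. The resistant signal therefore points to another protease, as does the matching activity in the serine version. She should repurify, check processing on a gel, and require the usual E-64 sensitivity before using the batch.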